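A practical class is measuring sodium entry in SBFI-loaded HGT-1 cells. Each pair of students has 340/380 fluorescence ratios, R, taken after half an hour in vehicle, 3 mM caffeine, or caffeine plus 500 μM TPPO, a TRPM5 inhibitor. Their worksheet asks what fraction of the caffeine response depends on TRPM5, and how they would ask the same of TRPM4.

A drug-treated reading combines baseline, the surviving caffeine response and the drug's own effect. Here TPPO's effect approximately equals caffeine's, and the combined response roughly doubles, so even subtraction shows no block. Nicotine adds a negative baseline term, and 9-phenanthrol adds spectral overlap.

Eliminate the drug term by silencing each channel separately, with qPCR confirmation. For each group, S = R(caffeine)/R(vehicle) − 1, so inhibition is 1 − S(silenced)/S(non-targeting). Silencing TRPM5 removes most of S. Other TPPO doses and cells remain uncertain, so test the drug alone there.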